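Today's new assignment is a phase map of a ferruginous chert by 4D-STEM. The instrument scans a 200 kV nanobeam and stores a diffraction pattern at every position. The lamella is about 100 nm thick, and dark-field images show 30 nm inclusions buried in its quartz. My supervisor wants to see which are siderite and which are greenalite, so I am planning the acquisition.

Even my narrow probe will cross about 70 nm of quartz, and masking its reflections would leave double diffraction behind. I should therefore amorphize the host before scanning, since it disorders faster than either mineral.

After saving images and baseline patterns, I will spread the beam over the field until quartz gives only a halo near 4 Å while inclusion spots stay sharp and unmoved. With no established dose, I must rehearse on a disposable area. Then I can map, labeling edge-on plates greenalite only where 7.2 Å layering comes with the roughly 23 Å superlattice.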